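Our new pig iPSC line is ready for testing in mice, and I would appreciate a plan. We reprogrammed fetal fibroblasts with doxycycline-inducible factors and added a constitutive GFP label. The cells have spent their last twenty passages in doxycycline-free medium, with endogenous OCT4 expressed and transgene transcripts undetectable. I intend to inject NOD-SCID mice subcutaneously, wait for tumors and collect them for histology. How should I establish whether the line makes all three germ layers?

Cells that need induced reprogramming factors to self-renew can keep that need after forming a tumor. Their grafts may shrink rapidly when doxycycline stops, which is why they are grown on the drug and harvested after only a short withdrawal. Your line has self-renewed for twenty passages without doxycycline or detectable transgene expression. It has no such support to lose, so go ahead with the ordinary assay.

1. Check the karyotype, test for mycoplasma and confirm that the cells still express GFP. Expand them in their current medium.
2. Collect healthy, undifferentiated colonies and count viable cells. Prepare your facility's usual dose, commonly one to five million cells per site, with cold basement membrane matrix if that is your standard practice.
3. Inject the cells subcutaneously under your approved animal protocol. Include several mice, because some injections may fail to take, and provide normal drinking water throughout.
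4. Check the animals' condition regularly and palpate weekly. Once a mass appears, measure it at least twice a week.
5. Harvest when the tumor reaches your planned size, for example about 10 mm, or earlier if welfare requires it. Allow roughly two to three months, and set a final observation date for animals without tumors.
6. Fix the tissue and section several regions. Examine hematoxylin and eosin sections for derivatives of each germ layer, such as neural rosettes, cartilage and gut-like epithelium.
7. Support the morphology by staining for βIII-tubulin for ectoderm, smooth muscle actin for mesoderm and SOX17 for endoderm. Require overlap with GFP or a pig-specific marker, since host cells also enter grafts.

Finding donor-derived tissue from every layer shows that the line can differentiate into all three in vivo. Whether it can contribute to a chimeric fetus is a separate question.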